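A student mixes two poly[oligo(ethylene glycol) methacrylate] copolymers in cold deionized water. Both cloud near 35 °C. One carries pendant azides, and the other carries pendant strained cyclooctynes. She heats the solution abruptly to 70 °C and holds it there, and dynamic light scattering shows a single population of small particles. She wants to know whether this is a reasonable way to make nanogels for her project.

Question 1. When can heating in water give particles without effectively crosslinking them?

Answer. The risk arises when crosslinking depends on separate small molecules, such as a dithiol and an amine catalyst acting on pendant acrylates. Collapsing chains probably leave those reagents largely in the water. In that case, one dissolves everything together in tetrahydrofuran and drips the mixture into hot water.

Question 2. Does this student need to change her route?

Answer. She does not. Both reactive groups are attached to polymers, and azides react with strained cyclooctynes without a catalyst. Because the two polymers collapse at about the same temperature, heating concentrates the partners in the same particles. There is no small reagent to be left outside, so she should continue in water.

Question 3. How should she finish characterizing the batch?

Answer. She should run the usual temperature cycle, recording size and scattering intensity while hot, well below 35 °C, and after rewarming. Particles that persist, swell in the cold and shrink again can be reported as nanogels.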